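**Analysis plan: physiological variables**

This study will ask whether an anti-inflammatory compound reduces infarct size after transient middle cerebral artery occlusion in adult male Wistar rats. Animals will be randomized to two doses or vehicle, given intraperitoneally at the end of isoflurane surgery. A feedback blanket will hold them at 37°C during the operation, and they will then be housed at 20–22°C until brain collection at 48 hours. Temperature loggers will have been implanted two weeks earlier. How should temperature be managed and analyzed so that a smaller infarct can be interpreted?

Every rat will recover for six hours in an individual cage placed half over a 37°C mat, and the temperature analysis will begin at waking.

**Rationale.** Surgical warming does not prevent later cooling. In unheated cages near 21°C, rats can fall by 2–3°C in about the first hour awake, including vehicle controls. This is known in spontaneously hypertensive males after abdominal surgery without stroke, and we treat it as a risk in our Wistar animals. Because the influence of stroke on the dip is not established, we will not assume that fever offsets it. Cooling protects the brain, and an analysis starting at two hours could overlook the worst of it.

**Setup check.** Before enrollment, four to six rats, including occluded and compound-treated animals, will be assessed at waking and 20, 45, 60, 90 and 120 minutes later. Any value under about 36°C will prompt adjusted warming and a repeat check. Any value over about 38.5°C will prompt reduced heating and assessment for fever. A change of drug, strain or room will trigger a new check.

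**Recording.** The feedback blanket will be used as planned. Loggers will sample every five minutes for 24 hours. Staff will record each waking time and the air temperature beside the cages.

**Analysis.**

1. Each trace will be aligned to waking.
2. We will tabulate each rat's minimum in the first two hours, its maximum over 24 hours, and its time outside 36–38.5°C.
3. Absolute temperatures will be plotted for all three groups.
4. Each dose will then be compared with vehicle. Agreement will count against a large drug effect on temperature, but will not establish normothermia, since all groups could cool together.

**Decision rule.** We will describe an infarct reduction as occurring at normal temperature only if the groups have similar curves and stay in range from waking. Otherwise, we will report temperature as a possible confounder.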